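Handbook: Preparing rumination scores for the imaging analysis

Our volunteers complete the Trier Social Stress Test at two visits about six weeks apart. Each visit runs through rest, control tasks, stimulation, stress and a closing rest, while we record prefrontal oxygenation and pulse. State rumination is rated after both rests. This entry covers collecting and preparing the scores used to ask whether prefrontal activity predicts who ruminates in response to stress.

1. Collect an extra rating just before stress, keeping the resting one because it matches the closing rest. Rumination can decline during the intervening tasks, masking a later rise.

2. Divide each person's change from each baseline by SD × √(2 × (1 − r)), where SD is the baseline standard deviation and r is reliability. Use one denominator across visits so that they remain comparable.

3. Label results above 1.96 as increases, below −1.96 as decreases and the remainder as unchanged. A simple responder label would hide the third or so of high ruminators who may end below resting baseline on returning.

4. Tabulate by visit, trait group and baseline. Second-visit increases over rest can approach the 2.5% expected from error, even though pulse still rises.

5. If both baselines show near-chance increases and no mean rise at visit two, base the prediction on visit one. Otherwise, you risk relating brain activity to noise.

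6. Plot all three ratings by visit before describing any decrease as relief. Evidence on when second-visit scores fall remains thin.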